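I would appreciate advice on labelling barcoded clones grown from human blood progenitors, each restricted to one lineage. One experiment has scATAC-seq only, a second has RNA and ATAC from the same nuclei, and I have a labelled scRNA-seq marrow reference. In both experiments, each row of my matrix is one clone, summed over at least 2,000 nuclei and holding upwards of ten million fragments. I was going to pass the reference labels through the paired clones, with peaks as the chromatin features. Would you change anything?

The usual approach is to train on the paired data's peaks, and its weakness is that an individual cell leaves most peaks undetected. When rows are single cells, gene activity scores can therefore classify better, even though paired data remove any need for common features. The noise removed by pooling seems to matter more than the distal enhancers sacrificed.

Your rows, however, each combine at least 2,000 nuclei, in both the training and query sets. Open peaks will already be well covered, so the likely reason for preferring genes does not apply. Stay with peaks.

Quantify the same intervals in both experiments and apply the same depth normalization. Train a classifier on the reference RNA, and use it to give each paired clone continuous lineage scores. Regress those scores on the paired clones' peaks, for example by partial least squares with the component number chosen by cross-validation. Predict the ATAC-only clones, rescale the scores, and assign the leading lineage. As a routine check, leave out some paired clones and confirm that their chromatin calls agree with their RNA calls.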